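The jaw of a whole mouse embryo can look blank when stained for an RNA that frozen sections reveal at the same age. Possibly the probe struggles to enter dense tissue. A weakly expressed gene consequently seems to switch on later than it does.

Biochemists purifying complexes from bacterial envelopes also depend on access. An enzyme applied to intact cells probably leaves sheltered wall undigested, which carries contaminants into the product. Digesting after the cells are dissolved works better. Both procedures can fall short where material remains unopened.

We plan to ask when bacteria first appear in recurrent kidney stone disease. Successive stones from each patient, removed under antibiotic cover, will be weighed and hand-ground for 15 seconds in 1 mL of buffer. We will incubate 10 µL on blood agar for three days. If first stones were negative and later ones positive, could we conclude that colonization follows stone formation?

We could not. Like faint RNA in the jaw, a small population probably stays hidden within coarse fragments, and our plates need about 100 released CFU/mL to average one colony. A rise in numbers could masquerade as an arrival.

As with the bacterial wall, better opening should come before detection. Stone counts often sit so near the limit that homogenization decides positivity, and brief grinding may miss a quarter of positives. Give every stone one 15-second cycle with metal beads at about 8,000 rpm, which appears to release more cells than it destroys. Match fragment masses across operations, and report remaining negatives as below detection.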